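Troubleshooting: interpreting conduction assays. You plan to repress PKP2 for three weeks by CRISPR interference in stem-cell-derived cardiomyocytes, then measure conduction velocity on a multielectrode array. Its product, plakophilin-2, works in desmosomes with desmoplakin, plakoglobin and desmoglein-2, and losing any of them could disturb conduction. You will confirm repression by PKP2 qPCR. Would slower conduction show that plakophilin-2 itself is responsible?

It would not, since PKP2 qPCR cannot show what else the cells have lost. Silencing one gene can deplete its partners. In fly larval motor neurons, RNAi against Rbp takes away about half of unc-13 mRNA and two-thirds of active-zone Unc-13A, and reduces cac and Rim transcripts. If that reflects joint regulation and assembly of the complex, desmosomes under CRISPR interference might behave similarly. Find out as follows.

1. Prepare control cells from the same parental line, with the same repressor and vector and a non-targeting guide. Add a guide against desmoplakin to show what direct loss of that partner looks like.

2. Use enough independent differentiations to detect a 30–50% decrease, and harvest cardiomyocytes at the age of recording.

3. Run qPCR for PKP2, DSP, JUP, DSG2 and an unrelated gene. For each, calculate E^(control Cq − knockdown Cq), where E is the measured amplification factor per cycle. Divide by the geometric mean of the same quantity for two stable reference genes.

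4. Decide in advance how much loss would matter, and accept a transcript as preserved only when its confidence interval rules that loss out. A nonsignificant difference is insufficient.

5. Stain the three partner proteins and sum their signals within junctions outlined by an independent marker. Normal mRNA does not guarantee normal protein.

6. If a partner drops, consider restoring it in the repressed cells, which may reveal its share of the conduction defect. A different PKP2 perturbation that spares it could also help, provided you measure all three partners again.

If the partners hold in both assays, go forward with plakophilin-2 as the leading explanation for any slowing. If one falls, report the conduction result as a combined perturbation and name each depleted component.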